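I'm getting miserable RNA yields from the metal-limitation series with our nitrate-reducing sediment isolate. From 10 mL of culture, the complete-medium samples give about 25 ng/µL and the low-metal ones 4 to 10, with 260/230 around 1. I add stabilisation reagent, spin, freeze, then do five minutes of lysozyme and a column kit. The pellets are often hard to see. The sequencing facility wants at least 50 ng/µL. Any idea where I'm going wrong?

Most likely you're harvesting too few cells. Metal-limited cultures are thin and contain less RNA per cell, and even your controls fall short. Take 50 to 100 mL for low-metal samples and 30 mL for controls, while they're still growing.

You may also be losing those faint pellets, which stick poorly after stabilisation. I'd collect the cells quickly on a 0.2 µm PES filter, freeze it immediately and lyse directly on it. If you keep spinning, allow 15 to 20 minutes, mark where the pellet should be and pipette off the liquid.

Incomplete lysis is the next suspect. Try 15 mg/mL lysozyme with proteinase K for 10 to 15 minutes, then bead beat in the kit's lysis buffer. To see which step matters, split one culture into equal volumes for your current method, spinning with stronger lysis, and filtering with stronger lysis.

The 260/230 is probably a little guanidine, which dominates at these concentrations. Add an extra ethanol-based wash and a dry spin, elute in the minimum volume, and measure by Qubit, since NanoDrop is unreliable this low. If yields stay poor, try TRIzol with bead beating.

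Before regrowing, ask the facility what total mass they need. Many can work from 100 ng or less, so your existing samples may be usable after a concentrator column, provided the RNA is intact.

If you're omitting iron, check by RT-qPCR that an uptake gene such as feoB is induced before sequencing. In nitrate-respiring Pseudomonas aeruginosa, omission can stall growth while barely inducing starvation genes, though this may not hold everywhere. If it's flat, pilot complete medium with the Fe(II)-binding protein calprotectin, which also binds other metals.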